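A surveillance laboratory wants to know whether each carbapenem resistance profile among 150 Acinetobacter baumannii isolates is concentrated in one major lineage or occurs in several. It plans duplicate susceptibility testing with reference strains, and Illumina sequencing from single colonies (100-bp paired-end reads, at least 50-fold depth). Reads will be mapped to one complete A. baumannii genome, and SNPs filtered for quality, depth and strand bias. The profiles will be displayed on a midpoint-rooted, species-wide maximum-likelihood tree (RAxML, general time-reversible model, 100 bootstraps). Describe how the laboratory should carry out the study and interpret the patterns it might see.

Mapping reads to one reference reveals SNPs in the shared genome, and maximum likelihood groups isolates by those differences. Major A. baumannii lineages are separated by many thousands of SNPs. Recombination can distort branch lengths and fine branching, but it is unlikely to erase divisions that large, so this tree suits the question.

The laboratory should define profiles from duplicate MICs using one set of breakpoints, accept runs only when reference strains are in range, and repeat discordant tests. It should sequence the same purified isolates, align filtered SNPs from well-covered shared positions, build the tree and mark each tip with its profile. It can then count profiles within each well-supported major clade, treating the midpoint root as a display convention.

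A profile found mostly in one clade is concentrated in that lineage, consistent with clonal expansion, although this alone does not prove direct transmission. A profile found in several well-separated clades occurs in multiple lineages, consistent with independent acquisition or gene transfer. Profiles represented by only a few isolates warrant tentative conclusions.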